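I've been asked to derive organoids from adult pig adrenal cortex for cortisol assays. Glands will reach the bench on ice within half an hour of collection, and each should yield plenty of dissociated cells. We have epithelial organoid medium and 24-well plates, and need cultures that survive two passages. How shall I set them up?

Tissue decay is the obvious worry, but so short a journey on ice makes it unlikely. Less certain is whether these organoids will grow from individual founders or form from cells coming together. Standard embedding serves the former and probably hampers the latter by restricting movement.

Adult human adrenocortical cells self-assemble. They expand in suspension until about passage three, whereas in Matrigel they grow adherently and are mostly lost on passaging. Pig cells might do likewise, leaving me nothing to assay, but the preference may not cross species.

I'll start from the human method and test it. For the main culture, I'll coat wells with 1.6% Pluronic F-127 for two hours, wash twice with PBS, and seed about 30,000 cells each without matrix. A spare aliquot goes into domes at equal numbers. If my suspicion holds, cells recovered divided by cells seeded should be higher in suspension after passaging, and I'll let that count decide.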